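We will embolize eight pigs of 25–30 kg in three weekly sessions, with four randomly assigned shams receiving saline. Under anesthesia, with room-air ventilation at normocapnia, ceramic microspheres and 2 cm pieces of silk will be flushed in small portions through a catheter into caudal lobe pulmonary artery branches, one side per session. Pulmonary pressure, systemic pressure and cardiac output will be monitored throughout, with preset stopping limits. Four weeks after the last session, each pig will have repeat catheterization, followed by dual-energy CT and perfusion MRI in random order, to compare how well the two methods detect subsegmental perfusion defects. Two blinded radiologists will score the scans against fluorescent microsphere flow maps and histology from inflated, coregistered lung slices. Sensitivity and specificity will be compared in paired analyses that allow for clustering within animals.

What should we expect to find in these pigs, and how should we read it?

Persistent caudal perfusion defects seem likely, since ceramic will not dissolve and silk encourages organized thrombus. Resting pulmonary pressure may be nearly normal four weeks later, because the remaining lung has considerable reserve and the pigs are growing. That would not undermine a study of defect detection.

Bronchial collaterals could add late enhancement beyond an occlusion, but they should matter much less during the pulmonary first pass. Dependent atelectasis could mimic defects, though the shams and anatomical images should expose it. Random scan order and clustered analysis handle drift under anesthesia and correlated segments, although eight embolized animals cannot establish equivalence if the methods score similarly.

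My larger concern is that the embolic material may itself be visible on CT. Ceramics are dense, and some, particularly those containing zirconia, attenuate very strongly. Dual-energy decomposition could assign packed beads to the iodine map, making blocked tissue appear perfused, or produce streaks that resemble defects. Bright beads would also show the radiologists which branches were embolized, defeating the blinding, while MRI would probably offer no comparable clue. CT could thus look better or worse for a reason absent in patients with ordinary clots. Saline shams contain no beads and cannot reveal this, and accurate flow maps would not remove the bias from the readings. Its size is uncertain because it depends on bead composition, diameter and packing.

Before the first embolization, I would scan the actual beads, packed in branch-sized tubes within a lung-like phantom, with and without iodine, using the study's CT protocol. If they are inconspicuous and leave the iodine values intact, proceed unchanged. If they show, substitute nonresorbable, radiolucent polymer spheres of the same size, since any difference between CT and MRI could otherwise reflect the beads as much as the perfusion.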